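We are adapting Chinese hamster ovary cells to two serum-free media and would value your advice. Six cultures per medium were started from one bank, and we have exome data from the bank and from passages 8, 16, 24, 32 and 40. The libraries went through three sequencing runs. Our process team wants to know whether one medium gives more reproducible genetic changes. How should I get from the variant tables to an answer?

Keep the passages separate at first, because it matters whether each mutation was ever seen again. A variant detected once may be a brief subclone or a calling error. If its gene appears in only one culture, it lowers that culture's similarity to all the others. A medium with more such variants can look less reproducible even when its lasting changes are just as consistent. A frequency threshold lets brief spikes through, and subtracting the tiny overlap expected by chance leaves the dilution in place.

1. Remove variants present in the bank, synonymous changes and low-frequency calls.
2. Count the passages at which each exact mutation appears in each culture. Do this before assigning genes, or two unrelated blips in one gene will look like a lasting change.
3. Make a full gene set and a persistent gene set for every culture. The latter uses only mutations detected at least twice, whether or not they fix.
4. Count the genes found only in each full set, and plot these counts against medium, read depth and sequencing run.
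5. For each pair within a medium, calculate Jaccard similarity, J = |A∩B| / |A∪B|. Take the difference between the media's means, separately for full and persistent sets.
6. Test each difference by permuting medium labels among whole cultures, since pairs sharing a culture are not independent.
7. Restore high-frequency mutations first seen at passage 40, which had no opportunity to recur, and see whether the answer changes.

Give the team both effect sizes and P values, and rest your conclusion on the persistent sets. If the gap approaches zero and the less consistent medium lost more genes, single detections probably explain it. A surviving gap means they are not the whole explanation. A nonsignificant result does not establish that the media are equivalent, and recurring calls can still be hitchhikers or mapping errors.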